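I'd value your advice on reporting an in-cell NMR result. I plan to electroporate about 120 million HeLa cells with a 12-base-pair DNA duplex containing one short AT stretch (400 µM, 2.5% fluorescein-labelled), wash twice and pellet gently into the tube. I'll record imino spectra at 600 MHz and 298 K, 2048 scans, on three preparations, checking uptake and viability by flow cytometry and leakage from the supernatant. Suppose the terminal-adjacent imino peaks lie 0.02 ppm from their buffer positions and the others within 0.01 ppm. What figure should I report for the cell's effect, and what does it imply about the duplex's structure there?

I'd report imino shift changes of 0.02 ppm next to the ends and no more than 0.01 ppm elsewhere, with the spread across your three preparations. Provided the supernatant is essentially clear of signal, that means the observed duplex keeps practically the same base pairing and conformation in cells as in buffer.

At 600 MHz, those differences are 12 Hz and at most 6 Hz, both small beside in-cell linewidths, which are likely to be tens of hertz or more. Imino shifts are sensitive to hydrogen bonding and stacking, so a real rearrangement should move peaks by tenths of a ppm or remove them. The slightly larger change near the ends would fit a little difference in fraying or ionic surroundings, though I wouldn't assign a mechanism to something so small.

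I do wonder about DNA held in large complexes, since it would tumble too slowly to appear. Could you be seeing just a tiny free remnant? To see imino peaks in 2048 scans, you need roughly micromolar mobile duplex or more, which means millions of copies per cell. That is a substantial population, and a 12-mer offers little room for stable protein binding. Any tightly bound molecules would also reduce the intensity without moving the peaks you measure, so your figure would hold.

I'd write: "The NMR-visible intracellular duplex retains its solution structure, with imino shift changes of at most 0.02 ppm."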